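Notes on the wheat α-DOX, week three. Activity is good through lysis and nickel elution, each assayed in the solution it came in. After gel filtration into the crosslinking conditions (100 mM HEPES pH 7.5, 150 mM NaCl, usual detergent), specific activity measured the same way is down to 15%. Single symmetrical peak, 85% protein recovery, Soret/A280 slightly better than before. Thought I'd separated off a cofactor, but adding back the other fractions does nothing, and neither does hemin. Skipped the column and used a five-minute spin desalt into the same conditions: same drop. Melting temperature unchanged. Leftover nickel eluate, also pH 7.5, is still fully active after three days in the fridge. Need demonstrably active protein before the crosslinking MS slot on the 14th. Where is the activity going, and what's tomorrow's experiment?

My best bet is that the protein is fine and HEPES is inhibiting it, as it can other α-dioxygenases. Each sample was assayed in its own solution, so the assay changed along with the buffer. The spin desalt, unchanged melting temperature and failed add-backs fit that, but it needs confirming for the wheat enzyme. The runners-up are loss of salt, glycerol or imidazole.

Tomorrow I'll dilute both gel-filtered protein and nickel eluate into 100 mM Tris-HCl or HEPES, all at pH 7.5 with matched detergent and ionic strength, and assay with enzyme-free blanks. I'll also add 0, 10, 30 and 100 mM HEPES to the Tris assay.

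Rescue in Tris and falling rates with added HEPES settle it. Otherwise, I'll try fresh elution buffer, swap its components individually and keep what matters. If nothing works, I'll desalt eluate into elution buffer to test for handling damage.

For the 14th, Tris, glycine and imidazole interfere with NHS-ester crosslinkers, while phosphate, PIPES and MOPS may also inhibit the enzyme. I'll pilot 20 mM HEPES, or bicarbonate or borate near pH 8, checking activity against Tris at matched pH and crosslinking on a gel. If none supports both, I'll crosslink in HEPES and show that a parallel, uncrosslinked aliquot regains activity in Tris, noting that the crosslinks may describe the less active state. Meanwhile, the remaining eluate stays as it is.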